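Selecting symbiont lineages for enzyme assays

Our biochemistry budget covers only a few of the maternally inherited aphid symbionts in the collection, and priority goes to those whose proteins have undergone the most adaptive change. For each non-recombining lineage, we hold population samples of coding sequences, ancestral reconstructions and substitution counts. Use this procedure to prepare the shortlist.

1. Bin derived polymorphisms as low (under 15%), medium (15–75%) or high (over 75%, unfixed). Keep the last bin, because it exposes harmful mutations that sweeps drag to fixation. Dropping it can put a deteriorating lineage first.
2. Summarise each bin to expose frequency-dependent patterns. R is non-synonymous count/(synonymous count + 1). WA and WS are the respective means of i × (variants found in i sequences), including empty values of i.
3. Calculate D1 = R(low) − R(medium), D2 = WA(medium) − WA(high) and D3 = 2WA(high) − WA(medium) − WS(high) × R(all). Resample entire sequences for intervals, since sites are linked.
4. Score adaptation as non-synonymous substitutions − synonymous substitutions × R, once for medium and once for medium plus high. Record both, since a ratio error of 0.05 shifts the score by 5% of synonymous divergence.
5. Prefer the wider window when D1 is clearly positive and the medium score is positive, because hitchhiking is likely.
6. Prefer medium when D1 is near zero, D2 negative and D3 positive, because rival beneficial variants linger at high frequency.
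7. Flag strongly negative D2 with non-positive D3, regardless of D1. Background selection may hide a good candidate.
8. Treat window-sensitive rankings as provisional, because these rules rest on limited simulations.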